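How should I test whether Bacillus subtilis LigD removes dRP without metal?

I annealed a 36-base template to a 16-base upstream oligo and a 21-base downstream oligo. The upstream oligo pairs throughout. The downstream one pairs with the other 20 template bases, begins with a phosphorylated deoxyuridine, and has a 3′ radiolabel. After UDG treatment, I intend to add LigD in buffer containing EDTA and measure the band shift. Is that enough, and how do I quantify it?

Most people would simply incubate enzyme and DNA without metal or nucleotides, and that is right for your construct. It fails with this LigD on a UDG/APE1-cut duplex, where a one-nucleotide gap must be filled before release becomes detectable. Your strands pair with 16 plus 20 bases, covering the whole template. The dRP will dangle from a nick, so no synthesis is needed.

1. Treat the annealed DNA with UDG just before use and keep it cold, since dRP is labile.
2. Mix 0.5–1 nM DNA with about 60 nM LigD in your EDTA buffer. Prepare an identical tube without LigD.
3. For comparison, set up another pair with about 0.6 mM MnCl₂ in place of EDTA. Leave nucleotides out of all four tubes.
4. Incubate for 30 minutes at 30°C.
5. Move the tubes to ice and add freshly dissolved NaBH₄ to 100 mM, so that unreacted dRP survives electrophoresis.
6. Run a 20% urea gel and measure each labelled band.
7. Add the 5′-phosphate, adenylated and ligated signals to obtain P. With S as the remaining dRP signal, the released fraction is P/(P + S). Correct it using the matching blank.

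Release above background in EDTA answers your question. Expect manganese to improve release and permit sealing, even without ATP, because some ligase purifies already adenylated. Check that any sealed strand resists alkali before counting it. Joining directly onto dRP would recreate an abasic site, which breaks under that treatment.

To assign the activity to LigD itself, have borohydride present while the enzyme reacts with this same substrate, and look for the labelled protein adduct by SDS-PAGE. If your protein has a cleavable affinity tag, removing it should shift that band. A ligase-dead mutant is an unsuitable negative control because it can retain lyase activity.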